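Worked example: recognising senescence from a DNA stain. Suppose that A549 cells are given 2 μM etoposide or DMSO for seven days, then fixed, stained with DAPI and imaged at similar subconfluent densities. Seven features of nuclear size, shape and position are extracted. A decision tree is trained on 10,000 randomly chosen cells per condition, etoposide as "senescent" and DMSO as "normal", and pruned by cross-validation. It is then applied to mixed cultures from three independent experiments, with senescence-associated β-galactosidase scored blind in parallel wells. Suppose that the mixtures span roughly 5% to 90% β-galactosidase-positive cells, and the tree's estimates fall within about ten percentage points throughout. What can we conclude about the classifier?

Your training labels describe treatment, so some will be wrong about the cell's state. A few etoposide-treated cells will escape senescence, and a few controls will be spontaneously senescent. For this to spoil the tree, the wrong labels would have to be common enough to change the majority class across substantial regions of feature space. That is unlikely, because a week of 2 μM etoposide should make a large majority of surviving A549 cells senescent, while subconfluent controls mostly keep cycling. With 10,000 cells per class and pruning, a mislabelled minority should mainly blur the boundary a little. More importantly, you checked the result against a separate marker in independent experiments. Serious damage from the labels would tend to appear as overestimation at the low end or underestimation at the high end, and any such bias is contained within about ten points.

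The tree could also have learned something other than senescence, such as crowding or a particular response to etoposide. Similar imaging densities and successful transfer to mixed cultures make crowding an unlikely explanation. Etoposide-specific morphology would matter if you changed the inducer, but it doesn't undermine estimates in this system, where nuclear enlargement is part of the senescent phenotype.

You can conclude that the classifier works as a DAPI-only estimator of the senescent fraction in these A549 cultures, agreeing with β-galactosidase to within about ten percentage points over roughly 5% to 90%. Labelling by treatment was adequate for that purpose. Because the comparison used parallel wells, it validates population fractions, and a figure for single-cell accuracy would need both measurements in the same cells. You can use it now for substantial differences under these conditions, and revalidate it when you change the cell line or inducer.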